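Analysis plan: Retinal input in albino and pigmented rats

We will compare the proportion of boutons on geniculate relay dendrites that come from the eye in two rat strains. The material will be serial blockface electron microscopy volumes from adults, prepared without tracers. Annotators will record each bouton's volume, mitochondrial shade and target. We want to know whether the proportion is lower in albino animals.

Mitochondrial pallor will only nominate candidates. In unlabeled blockface volumes of adult mouse geniculate, interneuron dendritic terminals overlap retinal boutons in size and sometimes contain pale mitochondria. Why should they look alike? Probably some truly resemble each other, though staining and subjective scoring could also account for the mitochondria. Our procedure is the same under either explanation.

Annotators will inspect all sections through each pale or ambiguous bouton and assign it to interneurons if it both forms and receives synapses. A synapse must show parallel membranes and presynaptically docked vesicles in at least two adjacent sections. Boutons clipped by the volume boundary with no visible input will stay unresolved.

Laboratories report differing results, and how far the mouse overlap carries over to rats isn't established. In each strain, we will therefore score fully contained boutons on triad-bearing dendrites by pallor alone, then recalculate the retinal proportion after an independent annotator reassigns those receiving synapses. Both values will be shown. The strain comparison will use the screened counts, designated putatively retinal.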